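Why should several methods give the same wrong bacterial genus? My reading says that close relatives differ at so few bases that small errors in lining up their sequences redirect the family tree. Switching algorithms or resampling keeps those errors. Checks downstream of one flaw simply inherit it.

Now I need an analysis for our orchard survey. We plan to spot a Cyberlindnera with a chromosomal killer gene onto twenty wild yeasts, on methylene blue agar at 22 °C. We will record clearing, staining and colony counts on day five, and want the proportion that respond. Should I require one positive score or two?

Either threshold is like choosing another tree algorithm. All my columns pass through one definition of response, injury, so my proportion could be too low however I combine them.

Kodamaea ohmeri can be negative in all three yet grow a late, white, raised halo of elongated cells near a Klus killer yeast. I can only suspect something similar among our isolates.

I'll analyse inhibition, death and shape separately. That means keeping plates, provisionally for two weeks with readings every other day, and counting elongated versus normal cells near spots and far away. Normally I would compare with a toxin-cured producer, since starvation can also elongate cells. Curing won't remove our chromosomal gene, so I need a matched deletion strain. Until I have one, any halo goes down as a response to the producer, with the toxin's role unresolved.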